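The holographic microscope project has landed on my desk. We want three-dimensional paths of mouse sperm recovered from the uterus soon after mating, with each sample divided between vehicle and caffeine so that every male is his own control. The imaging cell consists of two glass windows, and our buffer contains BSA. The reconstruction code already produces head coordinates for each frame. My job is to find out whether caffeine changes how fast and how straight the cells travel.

The windows worry me more than the optics. Sperm gather near walls, and with fresh mouse ejaculate I should expect most to catch on glass by their heads, even in BSA. Our trust in albumin comes from epididymal work.

A pinned head still wobbles, so the code may accept it as a swimmer. Mean straight-line velocity becomes roughly (1 − f) times its free value, where f is the fraction pinned throughout. Pairing won't protect me, because any effect of caffeine on adhesion would masquerade as an effect on swimming. Filtering alone might leave me an odd minority. Nor can I wait it out, since plenty remain stuck after a couple of hours of capacitation, and the released cells are hyperactivated.

So the surface comes first. I'll dip both windows, clean and warm, into molten 0.5–1% agarose in water, then drain and dry them. I'll mount them film side inward, about 100 µm apart, rehydrate with medium at 37°C, and remove the surplus before loading.

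Agarose is only a sensible first guess, and the deciding test must use fresh ejaculate, because epididymal sperm hardly stick to begin with. One sample gets split between coated and untreated cells. From the movies, I'll tally motile sperm as free, sometimes attached or always attached, taking a fixed head and beating tail as the sign. I want the last two categories together at about 10% or below, with flagellar activity preserved and holograms still clean. Failing that, I'll inspect for bare patches or switch to poly-HEMA.

For the real runs, both arms get filmed at one short, fixed time after mating and recovery. Kinematics will come from paths with no attachment, and I'll list attached fractions by male and treatment. If caffeine shifts those fractions, I'll rerun the comparison with attached paths included and see whether the conclusion holds.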